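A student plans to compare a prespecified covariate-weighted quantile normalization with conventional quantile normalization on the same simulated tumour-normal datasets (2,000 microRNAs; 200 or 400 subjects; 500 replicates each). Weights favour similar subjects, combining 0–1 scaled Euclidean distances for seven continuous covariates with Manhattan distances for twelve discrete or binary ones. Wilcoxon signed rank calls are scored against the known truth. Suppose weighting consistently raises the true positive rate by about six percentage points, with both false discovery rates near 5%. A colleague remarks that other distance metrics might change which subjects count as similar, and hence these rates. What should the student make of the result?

The obvious reading is that covariate weighting finds more of the truly differential microRNAs without raising the false discovery rate. Both methods see the same datasets, the truth is known, and a consistent six-point gain over 500 replicates is very unlikely to be simulation noise.

A different distance metric could indeed change the weights and give a somewhat larger or smaller gain. That would undermine the result if the student had tried several metrics and reported the best, or were claiming that any metric works equally well. Neither is the case. The metric was fixed in advance and is part of the method being tested, and scaled Euclidean distance for continuous covariates with Manhattan distance for discrete ones is a reasonable choice. Another metric would define another variant, whose performance would not alter the rates measured for this one.

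The straightforward reading therefore holds. Under these simulated conditions, the specified weighting improves power by about six percentage points over conventional quantile normalization while keeping the false discovery rate near 5%.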